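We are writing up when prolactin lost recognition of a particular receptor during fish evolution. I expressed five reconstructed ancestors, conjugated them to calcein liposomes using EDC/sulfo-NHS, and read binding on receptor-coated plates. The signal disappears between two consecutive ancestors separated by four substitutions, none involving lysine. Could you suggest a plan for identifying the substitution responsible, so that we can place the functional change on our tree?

First establish that this branch really lost binding. Four substitutions can change how a protein couples through its amines without touching a lysine. The younger ancestor might still recognize the receptor yet be sparse or misoriented on the liposome. Reversion mutants coupled the same way could simply map that artifact.

1. Remake all five ancestors with one terminal Avi-tag, positioned clear of the receptor interface. This shared attachment point matters most.
2. Add biotin enzymatically with BirA, purify away the excess, and confirm that neutravidin shifts nearly all the protein on a gel.
3. Distribute one preparation of neutravidin liposomes among the ancestors. Titrate each, and compare at a matched molar loading before the signal starts to fall, with blocker-only controls.
4. If the loss persists, make the four single reversions in this tagged format. If binding reappears, withdraw the proposed loss from that branch.

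The loading and orientation explanation is inferred from limited evidence, so check the two key ancestors independently by SPR using uncoupled protein. Meanwhile, the manuscript should describe only undetectable binding of the conjugate.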